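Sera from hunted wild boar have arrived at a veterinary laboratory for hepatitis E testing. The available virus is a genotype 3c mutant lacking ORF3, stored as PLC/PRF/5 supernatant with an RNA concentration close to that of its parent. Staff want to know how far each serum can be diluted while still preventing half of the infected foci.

Anti-capsid antibodies reduce focus counts only when they can touch the capsid. Particles from PLC/PRF/5 cells keep their lipid covering despite losing ORF3, so counts can stay high even in strongly positive boar serum. It follows that the mutant needs the same stripping as its parent. Dissolve the covering with 1% sodium deoxycholate at 37°C for 2 hours. Because detergent also damages cells, ultrafilter at 50 kDa and keep the retained virus. Because processing can alter infectivity, titrate afterward. Verify exposure with a positive serum, using mock-treated stock for comparison.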